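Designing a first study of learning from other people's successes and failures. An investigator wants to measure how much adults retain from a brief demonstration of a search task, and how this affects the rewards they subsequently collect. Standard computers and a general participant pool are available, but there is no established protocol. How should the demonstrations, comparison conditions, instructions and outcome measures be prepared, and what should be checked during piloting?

I'd start with a grid of about 25 tiles hiding equal, fixed rewards, with a new random board each round. Script the demonstrations so that each shows six choices and their outcomes for about two seconds apiece, then give participants eight choices of their own. Aim for two practice rounds and 20 test rounds in about 30 minutes.

Compare successes only, failures only, a mixture and no demonstration within participants, counterbalancing boards and order and matching timing. Successes and failures usually differ in usefulness, so simulate a player with perfect memory to benchmark each condition. Add a group for whom the outcomes stay visible. The gap won't necessarily isolate forgetting, because hiding a demonstration can lead a minority to reproduce it whole, failures included, despite practice and good comprehension.

Tell participants that they face the same board as the demonstrator and should maximise rewards, explain any performance bonus, and require a short comprehension quiz. Make reward per round the primary outcome, and log every click to count omitted successes and repeated failures per person. Flag people who copy all six choices on at least half the rounds containing failures, and report the gap with and without them. Test memory for locations and outcomes separately before search on a random subset of rounds, since testing can itself change choices.

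Pilot with 10 to 15 people, checking that recall lies between chance and ceiling, demonstrations improve rewards, and the saved data reconstruct each round. Ask what strategies they used, though a pilot this small may miss habitual copiers. If recall is too good, lengthen the demonstration or add a brief filled delay, and if it's too poor, show fewer choices. Size the main study by simulating the smallest effect worth finding, because pilot effect estimates are noisy.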